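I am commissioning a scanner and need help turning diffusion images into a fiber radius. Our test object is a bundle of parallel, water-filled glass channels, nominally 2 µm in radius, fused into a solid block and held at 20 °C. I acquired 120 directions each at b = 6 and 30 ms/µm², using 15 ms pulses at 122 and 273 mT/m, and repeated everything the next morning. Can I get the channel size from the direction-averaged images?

Your signal comes from water that moves freely along each channel but meets a wall when moving across it. Averaged over directions, the lengthwise motion produces a 1/√b decay. Sideways motion adds a small attenuation whose exponent grows with the fourth power of the radius.

In brain tissue, glial processes can also retain signal at these weightings and inflate the answer, however well it repeats. There you would compare the spherical-mean radius with one from the spherical variance, which cancels somas though not processes. Your block, however, holds water only in cylindrical channels, with solid glass between them. There is no second compartment, so the ordinary spherical-mean calculation is appropriate.

1. Correct image distortions and use the actual gradient amplitudes at the block's position. Draw a region well inside its edges.

2. Fit spherical harmonics through order six to each shell with a Rician likelihood. This deserves the most care, because a noise floor lifts the weaker shell and shrinks the apparent radius.

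3. Divide the zeroth-order term by the unweighted signal to obtain SM. Average over the region, aiming for an SNR of at least 100.

4. For each shell, calculate y = √b·SM and κ = 7γ²G²δ/(48D₀). With gradient amplitude G in mT/m, pulse duration δ in ms and lengths in µm, γ is 2.675 × 10⁻⁴. Use D₀ ≈ 2.0 µm²/ms for water at your temperature.

5. Solve r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), where shell 1 has the lower b.

6. Confirm that δ is much longer than r²/D₀. At the nominal size, you have 15 ms against 2 ms.

7. Process the second morning identically to estimate precision.

Report the result as the channel radius, weighted toward wider channels if their sizes vary, and compare it with the manufacturer's specification.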